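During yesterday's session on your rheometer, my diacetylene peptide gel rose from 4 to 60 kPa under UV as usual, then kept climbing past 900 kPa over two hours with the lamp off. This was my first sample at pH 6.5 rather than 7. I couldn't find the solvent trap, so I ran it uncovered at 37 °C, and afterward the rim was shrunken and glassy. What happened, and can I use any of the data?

Your gel almost certainly dried out. Two hours uncovered at 37 °C is plenty, and the shrunken, glassy rim is the giveaway. The outer edge contributes most of the torque, so a stiff crust hugely inflates the apparent modulus. Neither the pH change nor continued polymerization in the dark is likely to explain a fifteenfold rise.

The UV step is probably usable if it took only a few minutes soon after loading, especially as 4 to 60 kPa matches your usual result. Overlay it on your pH 7 runs and check that the baseline was flat before the lamp came on. Then look at the normal force, or the gap if you were controlling force, since a steady drift helps mark when shrinkage began. Treat the early data as provisional and discard the later climb, which can't be corrected.

For the repeat, use the solvent trap with water in its well. If it's still missing, coat the exposed edge with light mineral oil straight after trimming, and add damp tissue under a cover, clear of the geometry. Record ten minutes of baseline before irradiating, then the same two-hour hold.

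I'd expect it to level off near 60 kPa, perhaps with a little further stiffening. If it still climbs substantially with a wet rim, run a sealed pH 7 control before attributing that to pH.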